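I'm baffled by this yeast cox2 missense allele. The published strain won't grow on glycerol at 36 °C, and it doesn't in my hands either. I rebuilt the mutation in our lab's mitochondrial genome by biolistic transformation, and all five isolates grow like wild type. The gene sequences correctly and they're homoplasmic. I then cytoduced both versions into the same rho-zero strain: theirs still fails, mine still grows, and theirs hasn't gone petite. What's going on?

Most likely their mitochondrial genome carries something else that the phenotype needs. Your cytoduction shows that the difference travels with the cytoplasm, and five matching isolates make a new suppressor in yours unlikely. I'd consider these explanations, in order:

1. The cox2 allele is only temperature sensitive in their mtDNA background. Lab strains differ in polymorphisms and in COX1 and COB introns, so a mild Cox2 defect could become limiting alongside a variant partner subunit or less efficient expression. Such a variant can be harmless alone, so both parents may grow normally. You would need to rebuild the allele in their parent's mtDNA or transfer the modifier too.
2. A second mutation causes the defect by itself, and the cox2 change is a passenger. This is especially plausible if the strain came from mutagenesis.
3. The two COX2 loci differ outside the region you checked. Compare both directly, including the 5' leader needed for Pet111-dependent translation, and rebuild with their flanks if they differ.

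The quickest discriminating test is marker rescue. Cross their strain to a synthetic rho-minus carrying only wild-type COX2, and score diploids on glycerol at 36 °C. Use your mutant synthetic rho-minus from the bombardment as the negative control. Rescue by wild type alone means the missense change is required, supporting the first explanation. Rescue by both points to another lesion within the fragment, while rescue by neither points elsewhere in the genome. Check that the wild-type donor rescues a known cox2 mutant before trusting a negative.

Meanwhile, sequence both mitochondrial genomes, plus their parent if available, using total DNA and de novo assembly so that you catch intron differences. Look first at the partner subunits, COX1 and COX3, and keep ordinary strain polymorphisms on your list, though the modifier could lie elsewhere. If there are too many candidates, label mitochondrial translation products at 30 and 36 °C to see which is affected, then map with defined petites. Confirm a candidate by remaking the allele in a sequenced genome that carries it.

Keep your isolates, and compare them with their own parent at 37 °C and by cytochrome oxidase activity. Glycerol growth can hide a substantial loss of enzyme.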